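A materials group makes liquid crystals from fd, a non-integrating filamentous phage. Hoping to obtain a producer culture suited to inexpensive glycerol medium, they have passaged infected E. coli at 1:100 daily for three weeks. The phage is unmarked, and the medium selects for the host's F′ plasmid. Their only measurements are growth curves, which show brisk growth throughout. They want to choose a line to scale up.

**Can the growth curves identify a good producer?**

They cannot, because a line may keep growing rapidly after its phage has gone. Established infections can give rise to phage-free daughters, and selecting the receptor plasmid does not select the phage. Most of these lines could now be producing nothing.

**What should the group measure before choosing?**

They should filter a sample of each line and place 2 µl on a 0.7% agar overlay containing susceptible ancestor. A positive spot establishes production, although it does not tell them what share of cells is infected. Negative lines need PCR for phage genes to look for lingering genomes.

**How should they run the next round of adaptation?**

Each 200 µl culture should receive 196 µl of medium, 2 µl of a confirmed producer, and 2 µl of hundredfold-diluted uninfected ancestor, freshly grown from frozen stock. At matching overnight densities, this supplies about 1% new hosts per passage. That figure comes from M13, so they should try several fractions, including none, and keep the smallest that preserves positive spots.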